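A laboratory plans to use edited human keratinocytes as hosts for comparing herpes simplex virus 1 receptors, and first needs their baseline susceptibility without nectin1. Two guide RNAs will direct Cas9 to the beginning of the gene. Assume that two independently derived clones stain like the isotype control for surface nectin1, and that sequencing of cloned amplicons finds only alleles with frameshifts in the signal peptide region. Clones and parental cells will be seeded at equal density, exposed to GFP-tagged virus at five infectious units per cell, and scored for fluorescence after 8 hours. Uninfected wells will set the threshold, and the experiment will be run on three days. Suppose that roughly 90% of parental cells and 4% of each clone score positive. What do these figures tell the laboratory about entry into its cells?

Let's start with what makes a cell green. Virus has to bind, fuse, deliver its genome and express GFP, so we are measuring entry plus the early steps after it. Could a clone admit virus normally but fail to express it? A clonal defect could do that, but it would have to be severe and to arise in both independent clones. Losing a known gD receptor explains their agreement much more simply.

Now suppose no virus entered the clones at all. Could we still see 4%? The uninfected wells account for autofluorescence, though not for bound particles if the GFP is on a virion protein. But that signal should be faint and punctate across most cells, whereas eight hours of expression gives distinctly bright ones. A glance at the images would separate them. Secondary spread should also add little this early.

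Could the positives retain nectin1? We would need several percent of each clone to have escaped both staining and sequencing, or the edited alleles to make a trace of working receptor. Restarting translation downstream of these frameshifts would generally lose the signal peptide needed to reach the surface. With isotype-level staining in both clones, this is unlikely.

So we can conclude that nectin1 accounts for most entry into these keratinocytes under these conditions, and that a small, real nectin1-independent route remains. The positive fraction falls about 22-fold, but the parental cells are nearing saturation. If we assume uniform susceptibility, 90% corresponds to about 2.3 successful infections per cell and 4% to about 0.04, a drop of roughly 55-fold. HVEM is a plausible residual receptor, although identifying it would take blocking or deletion. The clones are suitable low-background hosts, with 4% as the baseline for added receptors at this dose and time.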